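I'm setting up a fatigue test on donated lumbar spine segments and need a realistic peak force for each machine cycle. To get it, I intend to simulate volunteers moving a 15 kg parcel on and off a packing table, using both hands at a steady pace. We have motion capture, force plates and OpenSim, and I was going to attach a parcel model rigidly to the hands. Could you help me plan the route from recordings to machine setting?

Settle the hand loads before committing any specimens. A welded parcel performs no better than putting half its mass on each hand, and in the OpenSim lifting full-body model that makes table-height peaks roughly 20–25% too high for lifts like yours. Repeating an excessive force on every cycle could make the segments fail misleadingly early. You cannot simply scale it down, because that range is no correction factor and results vary from lab to lab.

Build the parcel with a six-axis load cell in each handle, and record these together with body markers, parcel markers and ground reactions. Express the forces, moments and application points in laboratory coordinates, then apply them to the hands with the parcel model deleted. Use the parcel's height trace to find pickup and placement, and extract the L5/S1 peaks from the first and last quarters separately.

Check your own setup by also running a few trials with the welded parcel. Distrust peaks at which the vertical pelvis residual exceeds 5% of peak net external force, and compare them with the instrumented runs.

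Program the machine from the peaks obtained with measured hand forces.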